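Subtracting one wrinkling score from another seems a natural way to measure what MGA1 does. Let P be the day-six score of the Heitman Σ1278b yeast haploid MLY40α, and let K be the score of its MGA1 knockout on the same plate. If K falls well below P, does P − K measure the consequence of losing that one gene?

MLY40α carries a premature RIM15 stop. Let W be wrinkling with both genes intact, r and m the losses from disabling RIMM15 and MGA1 separately, and i any extra combined loss. Then P = W − r and K = W − r − m − i, so P − K = m + i.

In this lineage's haploids, m is small and i is positive by eye, though a visibility threshold might explain that. Subtraction therefore overcredits MGA1. To remove i, verify intact RIM15 by sequencing (G at position 1216), delete MGA1 in that parent, for example MLY41a, and compare at equal ploidy and mating type.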